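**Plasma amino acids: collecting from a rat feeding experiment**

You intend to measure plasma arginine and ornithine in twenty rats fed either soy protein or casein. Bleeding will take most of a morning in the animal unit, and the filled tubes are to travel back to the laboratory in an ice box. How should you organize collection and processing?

**Risk:** Mouse blood left on ice for roughly two hours sometimes yields very low arginine and high ornithine, with the delay the likely cause. Whether rat blood does so needs checking.

**Action:** Centrifuge each EDTA tube immediately, quick-freeze the plasma and store it at −80°C.

**If tubes must travel:** First divide draws from several rats per diet. Spin one half immediately and the other after your longest wait, freezing each plasma straight away. Assay them together. Allow the journey only if every pair differs little compared with the dietary effect you seek.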